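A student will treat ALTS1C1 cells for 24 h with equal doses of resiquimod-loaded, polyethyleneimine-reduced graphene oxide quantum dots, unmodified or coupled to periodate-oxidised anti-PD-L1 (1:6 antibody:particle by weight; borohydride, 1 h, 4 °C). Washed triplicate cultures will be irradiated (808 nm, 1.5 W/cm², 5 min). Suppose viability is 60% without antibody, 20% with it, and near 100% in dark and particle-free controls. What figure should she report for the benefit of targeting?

The dark and particle-free controls remain near 100% viable, so killing requires both particles and light. Because the cultures are washed before irradiation, the heating comes from particles that the cells have bound or taken up.

The comparison would mislead if coupling made each particle a much better heater. However, the antibody absorbs essentially no light at 808 nm, and the graphene core that does absorb is the same in both preparations. Borohydride can reduce graphene oxide, but this material has already been reduced with polyethyleneimine, and one hour at 4 °C is a mild treatment intended to stabilise the antibody linkage. Any further change in absorption should be small. The antibody also makes up at most about one seventh of the conjugate's mass, so dosing by total weight would give the targeted cultures slightly less absorber. A heating advantage large enough to explain the result is therefore unlikely, and greater particle retention by the cells is the reasonable reading.

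Killing is 100 − 60 = 40% without antibody and 100 − 20 = 80% with it. Equivalently, one third as many cells survive the targeted treatment.

She should report that targeting lowered viability by **40 percentage points, from 60% to 20%, which is a doubling of cell killing** at this dose and laser setting, and give the variation among her triplicates alongside it.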